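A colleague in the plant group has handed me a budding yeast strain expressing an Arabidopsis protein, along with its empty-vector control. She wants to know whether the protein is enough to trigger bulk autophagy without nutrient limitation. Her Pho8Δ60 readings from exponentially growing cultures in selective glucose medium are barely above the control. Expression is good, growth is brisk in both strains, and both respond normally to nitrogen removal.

The routine move would be to compare those readings and call the protein inactive, but that ignores how quickly growth dilutes the activated reporter. With a two-hour doubling time, for instance, cells retain only about three hours of autophagic delivery. The vector control's matching growth does nothing to lift that small signal clear of background. Starved cells hardly divide, so their response cannot reassure me. Above all, I need to give the enzyme time to build up in fed, arrested cells.

1. I will keep three cultures of each strain in log phase overnight at 30 °C in synthetic selective medium.
2. I will dilute to OD600 0.3, collect a baseline, and split each culture three ways.
3. The first portion gets one volume of 2 M hydroxyurea, freshly made in that medium, per nine volumes of culture. The resulting 200 mM stalls cells in S phase. Arresting with rapamycin would itself trigger autophagy.
4. The second gets plain medium and repeated dilution to keep it exponential. The third spends four hours without nitrogen.
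5. At four and eight hours, I will harvest 15–20 OD units from the fed portions, following OD throughout to see that the drug slows growth.
6. I will normalize activity to protein and compare the arrested strains. I am looking for a steady increase confined to the expressing strain. An increase with empty vector would mean that drug stress is interfering.

For a positive result, I will confirm TORC1 activity by blotting Sch9 phospho-Thr737 beside starved samples. The signal should disappear without Atg17 and survive without Atg19. Autophagic bodies in electron micrographs of untreated, expressing pep4Δ cells would show that the drug is dispensable.

I should tell her that the precedent is just one Atg13 allele, and that dilution is inferred. Arrested cells can also add mass, so I will not quote an absolute rate.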